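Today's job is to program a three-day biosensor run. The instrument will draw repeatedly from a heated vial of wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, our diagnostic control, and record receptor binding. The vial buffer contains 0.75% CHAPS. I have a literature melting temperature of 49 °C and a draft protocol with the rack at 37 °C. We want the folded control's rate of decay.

A hasty decay rate would describe protein that was half unfolded from the start. The 49 °C value is detergent-free; in this much CHAPS the midpoint is near 37 °C. I will set the rack to about 25 °C. Detergent probably explains the gap, but findings vary across proteins, even in direction, so I will check tryptophan fluorescence melts with and without CHAPS. My final setting must sit 10–12 °C under the midpoint in the vial buffer, where the curve is still on its baseline. Any new protein or detergent gets its own melt.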